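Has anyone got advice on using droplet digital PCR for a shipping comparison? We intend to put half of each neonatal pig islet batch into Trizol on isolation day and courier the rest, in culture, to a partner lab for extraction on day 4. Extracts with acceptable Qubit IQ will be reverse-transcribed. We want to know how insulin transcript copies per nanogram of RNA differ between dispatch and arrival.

You could end up reporting a gain in insulin expression that really reflects better RNA on arrival. Isolation-day RNA from these islets is usually severely degraded, with an RNA integrity number (RIN) of roughly 2 to 3, yet IQ can pass it.

The evidence that such samples amplify badly is limited and comes from RT-qPCR, so check the effect in your droplets. Digital counting still needs an amplifiable template.

Put extracts from both sites through a Bioanalyzer before reverse transcription. At equal RNA input, plot reference-gene copies against RIN, including your worst material, and draw the line where counts start dropping. Keep only pairs that clear it and resemble each other in integrity. Bear in mind that dispatch samples also contain acinar RNA, which counts towards your nanograms however intact it is.

If the isolation-day samples fail, hold the islets until day 3, take the dispatch sample then, and shift the arrival harvest to match. Screen both ends by RIN either way.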